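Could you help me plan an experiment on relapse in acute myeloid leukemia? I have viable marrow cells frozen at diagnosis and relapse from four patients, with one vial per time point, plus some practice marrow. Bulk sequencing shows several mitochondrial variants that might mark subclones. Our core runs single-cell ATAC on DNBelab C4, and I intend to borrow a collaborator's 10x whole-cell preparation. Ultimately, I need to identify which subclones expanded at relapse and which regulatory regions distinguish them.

Make one change before thawing anything: replace the 10x formaldehyde step with cold methanol. Tracking subclones requires mitochondrial coverage in each cell, and on C4 formaldehyde may leave you with several times less. Poorly genotyped subclones could then seem to vanish. Crosslinks are suspected of stalling PCR after encapsulation. Methanol avoids them and also tends to improve transcription start site enrichment.

1. Start with the practice marrow, since this advice rests on little evidence and your blasts may behave differently. Keep every spin to 5 minutes at 4°C.

2. Suspend washed cells in 1 mL of precooled absolute methanol and leave them on ice for 10 minutes. Spin at 300 × g, take up gently in 1 mL of cold PBS, and repeat the spin.

3. Add 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Allow 10 minutes on ice. Use neither Tween-20 nor digitonin.

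4. Wash three times at 400 × g with 1 mL of the same buffer, detergent-free and at pH 7.4. Transfer to PBS with 1% BSA, count using DAPI, and tagment.

5. Check that peaks agree with a standard nuclei preparation at similar depth. Also run mixed human and mouse cells, looking for mitochondrial contamination under 1% and around 2% mixed-species droplets.

6. Map with nuclear mitochondrial copies masked. For the patient vials, order mapped pairs per cell equal to target depth × 16,569 / (mitochondrial fraction × usable bases per pair × nonduplicate fraction). Make sure several thousand unique nuclear fragments remain per cell.

7. Process both time points identically. Define subclones within each patient from well-covered variants, compare their proportions, and test accessibility between subclones within matching cell states.

8. Confirm any very rare marker with something like digital PCR. More coverage alone will not make it trustworthy, and Sanger sequencing cannot detect it.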